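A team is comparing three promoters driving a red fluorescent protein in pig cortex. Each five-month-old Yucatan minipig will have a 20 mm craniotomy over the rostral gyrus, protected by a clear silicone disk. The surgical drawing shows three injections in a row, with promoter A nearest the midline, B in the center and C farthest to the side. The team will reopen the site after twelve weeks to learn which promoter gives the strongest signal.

Turn the row to run front to back, and move it into the medial half of the craniotomy, leaving clearance for the objective, the sagittal sinus and its veins.

Question 1. Why could the original drawing give the wrong ranking?

Answer. Over twelve weeks, the growing skull remodels and its alignment with the brain changes. Medial cortex tends to stay exposed while lateral cortex becomes covered. Promoter C could therefore look silent in every pig simply because bone hides it.

Question 2. One pig has already been injected as drawn, and C cannot be found. What should the surgeon do?

Answer. The surgeon should use the original vessel photograph to trace C's neighboring vessels to the rim, remove bone laterally, resecure the disk and check fluorescence. Expression can be judged only once that cortex is visible.

Question 3. How far medially is far enough?

Answer. No safe distance is known, because the evidence is qualitative. Even B's central position is uncertain. Measuring site-to-rim distances at both operations will give the team an offset for later pigs.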